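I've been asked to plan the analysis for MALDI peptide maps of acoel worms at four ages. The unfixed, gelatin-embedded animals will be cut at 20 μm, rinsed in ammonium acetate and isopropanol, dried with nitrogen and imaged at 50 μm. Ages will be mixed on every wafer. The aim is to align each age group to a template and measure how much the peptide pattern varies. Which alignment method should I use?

Batch effects shouldn't masquerade as age, because every wafer carries a mixture.

But any smooth alignment assumes that the specimen is still one piece, and these are very soft objects from which liquid will evaporate. That can tear a porous solid, probably through surface tension acting inside it. If the worms tear, displaced fragments will align badly and inflate my estimate of variation. Should the youngest tear most, I might report that the pattern becomes more precise with age.

I don't know that acoels behave this way. I do know that rinsed, unfixed planarian sections crack with nitrogen or a desiccator, even for the purposes of 50 μm imaging, and that supercritical CO₂ limits this while leaving neuropeptides measurable where they belong.

So I'll request adjacent sections at each age before choosing software. One gets nitrogen. The other goes straight from isopropanol into a critical point dryer, with a liquid CO₂ purge, 4 min above 1200 psi and 31 °C, and slow venting while warm. I'll compare new cracks, peptide intensity and off-tissue signal. If nitrogen does damage that CO₂ avoids, we'll switch every age to CO₂, and I'll use smooth alignment on the intact sections.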